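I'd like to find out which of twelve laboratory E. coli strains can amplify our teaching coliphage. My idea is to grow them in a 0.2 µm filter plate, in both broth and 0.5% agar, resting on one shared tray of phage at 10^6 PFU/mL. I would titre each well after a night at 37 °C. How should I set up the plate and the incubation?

Plan around the fact that each culture is a small volume on a porous support. It looks as though the liquid underneath must keep such a culture topped up, but water can leave into the air or seep down to the lower level without being replaced.

Those are the probable reasons why wells in these plates shrink under a loose lid. Broth titres then fall, and soft agar may return no phage. You could end up listing a perfectly good host as resistant.

So seal every well with adhesive PCR film. Remove the underdrain, seed each strain near 10^5 CFU/mL with 1 mM CaCl2, and leave a few wells with medium alone. Press the film firmly onto all the rims, taking care not to push on the membranes. Don't prick vents: phages enter without an evaporative current, and limited air doesn't stop enrichment. Avoid breathable film too, as it is untested and would leave both escape routes open.

Set the membranes on the phage suspension, lid the tray and wrap its joint with Parafilm. Shake gently for an hour, then leave it overnight. Next day, divide each well's titre by the tray's. Medium alone should give about one, and a strain that amplifies the phage should give much more. Before scoring any strain as a non-host, check that its wells kept their volume, and rerun it with a better seal if they didn't.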